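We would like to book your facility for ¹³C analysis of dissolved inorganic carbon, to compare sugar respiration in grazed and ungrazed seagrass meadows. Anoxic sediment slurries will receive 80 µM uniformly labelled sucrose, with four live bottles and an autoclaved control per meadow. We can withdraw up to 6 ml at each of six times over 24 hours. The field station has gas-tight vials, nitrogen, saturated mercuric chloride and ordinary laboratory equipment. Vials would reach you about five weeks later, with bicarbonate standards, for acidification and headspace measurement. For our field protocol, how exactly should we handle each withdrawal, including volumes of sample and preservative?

What must hold for my measurement to reflect your meadows? The labelled inorganic carbon in each vial must stop changing at withdrawal. Leakage is a small worry with gas-tight vials. Chemical breakdown of sucrose would show in the autoclaved controls. But those controls cannot tell me whether the preservative stops living cells.

Would it stop them here? I doubt that it would do so reliably. Anoxic seagrass sediment is usually rich in sulfide, iron sulfides and organic matter, which all capture mercury. Saturated mercuric chloride is about 0.27 M, so a customary seawater dose gives only about 0.1 mM. A slurry could easily consume that. Surviving cells would then have five weeks to ferment or respire the remaining sucrose. Early samples would read high, and a difference in sulfide between meadows could pass for a grazing effect.

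Could you just add more mercury? The demand of the solids is unknown, so I would remove them first. Filtration takes out nearly all cells, along with carbonate grains that would dilute the label on acidification. The mercury then mainly has to exceed dissolved sulfide. I am fairly confident in that combination.

Beforehand, put 50 µl of saturated mercuric chloride into each 12 ml gas-tight vial, cap it and flush with nitrogen. At each time, mix the bottle and withdraw 6 ml with a nitrogen-flushed syringe, replacing the volume with nitrogen. Immediately pass it through a 0.2 µm syringe filter with a glass fibre prefilter, discarding the first 0.5 ml. Inject 2.0 ml through the septum, and fill a duplicate if the yield allows. This gives about 6.5 mM mercury, enough for several millimolar sulfide. Mix, record the filtration time, and store inverted, cold and dark without freezing. Treat controls and standards identically, and leave us to acidify in the same vials.

So preserve 2.0 ml of fresh filtrate with 50 µl of saturated mercuric chloride, and send no whole slurry.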